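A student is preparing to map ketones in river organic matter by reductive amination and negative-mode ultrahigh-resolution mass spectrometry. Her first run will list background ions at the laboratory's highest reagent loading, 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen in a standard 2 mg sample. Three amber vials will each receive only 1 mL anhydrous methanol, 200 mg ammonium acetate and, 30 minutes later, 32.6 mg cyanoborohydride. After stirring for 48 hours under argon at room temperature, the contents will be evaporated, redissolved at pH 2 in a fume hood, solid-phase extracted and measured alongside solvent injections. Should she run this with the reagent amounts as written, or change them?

The amounts first need checking against the sample they are meant to represent. Ammonium acetate is about 77.1 g/mol, so 200 mg is 2.59 mmol. Sodium cyanoborohydride is about 62.8 g/mol, making 32.6 mg equal to 0.519 mmol. Dividing by 50 and 10 gives the same 52 µmol of oxygen, or 0.83 mg. That is roughly 42% of a 2 mg sample, which is reasonable for river organic matter.

You might wonder about using so much reagent in vials with nothing to react with. Here that is the purpose, since impurities and reagent side products should be represented at the highest loading she will use. Reducing the amounts could leave out ions that later appear in real samples. The mixture is very concentrated in 1 mL of methanol, but the samples will face the same conditions, so that is no reason to alter the blank.

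Salt could suppress ionization or form clusters, but solid-phase extraction should remove most of it. Any acetate or boron-containing species that survive are exactly what she wants listed. Three vials will show which ions recur, and the solvent injections will distinguish instrument background from material introduced by the procedure. A blank cannot reveal products that require organic matter, but this run makes no claim about those.

Acidification destroys leftover cyanoborohydride and can release hydrogen cyanide and hydrogen. At most, each vial could yield about 14 mg of hydrogen cyanide, essentially the same as a real sample at this loading, and that step is already assigned to a fume hood.

She should run it with the amounts as written. I am confident that they match the stated highest loading and suit a list of background ions.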